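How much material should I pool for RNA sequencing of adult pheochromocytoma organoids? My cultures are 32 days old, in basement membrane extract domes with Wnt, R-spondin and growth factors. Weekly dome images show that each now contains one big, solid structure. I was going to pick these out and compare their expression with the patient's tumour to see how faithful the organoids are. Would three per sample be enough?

Check what you are picking first, or you may sequence the wrong population. Those structures are probably dense clusters, formed when a cellular web contracts inside the dome. Organoids can grow outside it from roughly two weeks onward. The pattern is not well established, so scan your wells from edge to edge, and feed gently meanwhile. Collect the medium and rinse outside organoids off the floor before dissolving the matrix. Sequence clusters as separately labelled samples, since similar markers do not make them equivalent. Then base pooling on the RNA your organoids yield.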